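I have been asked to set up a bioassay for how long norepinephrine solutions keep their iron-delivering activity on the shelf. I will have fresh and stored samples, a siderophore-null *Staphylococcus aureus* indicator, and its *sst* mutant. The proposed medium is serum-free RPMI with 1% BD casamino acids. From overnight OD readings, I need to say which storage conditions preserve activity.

Most people would add each sample to that medium and call it active if the parent grew better than the mutant. But even a completely spent sample could pass. The parent gets iron through Sst there with no added ligand, possibly on something in the casamino acids, so the strains already differ.

I need the parent's growth to depend on my sample. I will set aside one lot of casamino acids and restrict iron with heat-inactivated horse serum, beginning with 0.2% serum and 200 µM fresh norepinephrine. Using washed cells, I will titrate the serum until three things hold together: both strains stay flat without ligand, both grow with excess iron, and fresh norepinephrine brings up only the parent.

Then I can run matching dilutions of fresh and stored samples. Each strain's score will be its blank-corrected OD with sample minus its OD without sample. I will recommend the storage conditions whose samples match the fresh solution across those dilutions in the parent while leaving the mutant flat.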